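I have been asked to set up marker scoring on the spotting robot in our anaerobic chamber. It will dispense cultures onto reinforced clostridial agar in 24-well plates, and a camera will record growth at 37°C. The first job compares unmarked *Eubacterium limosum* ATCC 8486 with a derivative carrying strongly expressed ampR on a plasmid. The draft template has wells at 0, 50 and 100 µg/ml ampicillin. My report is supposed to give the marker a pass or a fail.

Small wells and a camera still make this a test of growth on agar. With this strain and medium, ampR can fail against ampicillin and nevertheless select on carbenicillin at about 15–25 µg/ml. The template could return a very reproducible fail for a good gene. Simply swapping the drug would not fix it, since 50 and 100 both lie well above that range.

Here is what I need to do.

1. I will give ampicillin and carbenicillin a plate each, with paired wells at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. That uses twenty wells per plate.
2. The robot will put 5 µl of marked culture in one well of each pair and 5 µl of unmarked culture in the other. Both must grow without antibiotic.
3. From the images, I will record the first dose that leaves the unmarked well bare and the last that supports the marked strain.
4. I will take a dose within those bounds to full-sized plates and spread matched dilutions of marked and empty-vector cells. Only the marked cells should give colonies.
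5. I will plate a new transformation next to a no-DNA control and confirm the plasmid by PCR.

The wording of the report needs care. If the wells and controls behave as expected, I can write, "ampR is a usable marker with carbenicillin in this strain, with this promoter and agar," and give the doses. Writing "ampR gives no ampicillin resistance" would go too far, because it can protect against up to about 5 µg/ml in broth. Recommending that dose for plasmid maintenance would also overreach until I had seen it stop unmarked cells in our broth. Nor could I state why the drugs differ, as growth images cannot reveal that.

I will rewrite the template for both drugs and withhold the verdict until the carbenicillin wells are read.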